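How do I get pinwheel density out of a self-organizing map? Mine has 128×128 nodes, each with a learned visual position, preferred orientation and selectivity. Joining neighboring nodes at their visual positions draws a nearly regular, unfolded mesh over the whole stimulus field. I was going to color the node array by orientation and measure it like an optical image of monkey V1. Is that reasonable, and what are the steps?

Yes, use the node array. You would have to judge the map in visual space if the array were only locally retinotopic, as with topographic ICA. In that situation, widely separated groups of nodes can share a visual location, so tidy domains on the array may be salt-and-pepper in the image. Your nearly regular, unfolded mesh shows smooth retinotopy over the full field, which lets the array play the part of cortex.

Start by making the picture you described, with a hue wheel that repeats every 180°. Then store each node as the complex number z = s·exp(2iθ), where s is selectivity and θ is preferred orientation in radians. Trim off any margin where the boundary has visibly squeezed the pattern, and call the remaining area A, measured in node spacings squared.

Next, get the repeat distance. Remove the average from z, take a 2D Fourier transform, and average the squared magnitude in rings around the origin. If the strongest ring lies at f cycles per node, the column spacing is Λ = 1/f. Fitting a curve to that peak helps when only a few repeats fit across your array.

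To find pinwheels, walk around every 2×2 block of nodes. Wrap each of the four successive phase differences of z into the interval from −π to π, and add them. A total of +2π or −2π marks a pinwheel, with the sign giving its handedness. Overlay the detections on your picture to make sure they sit where all the colors meet.

Finally, count both signs together, multiply by Λ², and divide by A. That gives pinwheels per squared column spacing, so you need no conversion to millimeters. Primate maps come out at roughly three. Match your filtering to that of the imaging data, because smoothing can erase close pairs, and report the spread across several random initializations.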